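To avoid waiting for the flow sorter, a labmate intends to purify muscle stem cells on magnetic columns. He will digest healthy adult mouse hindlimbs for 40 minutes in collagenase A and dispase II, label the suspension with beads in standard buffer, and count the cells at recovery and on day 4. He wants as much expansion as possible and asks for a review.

The buffers need changing. Dissociation activates p38 and JNK before the cells reach any column. With flow-sorted cells, SB202190 plus SP600125 during isolation raises yield, survival and expansion, so expect plain buffers to cost him cells with magnets too. Other inhibitors might not substitute, as additional targets may contribute. He should keep 10 µM SB202190 and 2.5 µM SP600125 present through digestion, red cell lysis, bead labeling and separation, and use one-tenth strength for harvesting and washing.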